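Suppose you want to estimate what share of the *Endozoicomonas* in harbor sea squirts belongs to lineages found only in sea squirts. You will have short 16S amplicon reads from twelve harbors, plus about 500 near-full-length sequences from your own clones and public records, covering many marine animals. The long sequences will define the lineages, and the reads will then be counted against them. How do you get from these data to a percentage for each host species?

Count reads only against clades that likelihood, parsimony and Bayesian trees all recover. The procedure follows from how the data arise.

Each sequence comes from one gene copy, and an *Endozoicomonas* genome can hold divergent copies. Mixing them could group sequences by copy instead of by organism. So classify new and reference sequences by type, looking first for diagnostic differences between copies from one genome or isolate. Keep the dominant type and count each host's losses. About a third of database sequences will go, not all necessarily paralogs. This is a precaution of unproven benefit.

Realign with references from other hosts. References of at least 1,400 bases, MAFFT Q-INS-i, and *Hahella* and *Zooshikella* as outgroups will serve.

Next, a method must turn that alignment into branches, and the branches depend on the method. Even with one copy type, any two of the three disagree on about two-thirds of their splits. A percentage based on one tree inherits that uncertainty.

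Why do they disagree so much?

The cause is unknown. Mixed copy types cannot be the whole explanation, because the disagreement is there with only one type.

Several host-specific clades nevertheless survive all three methods, so look for the overlap. Infer all three trees from the same alignment, using GTR with gamma rates for likelihood and 1,000 bootstraps for likelihood and parsimony, and check Bayesian convergence. Calculate each pair's relative Robinson-Foulds distance, the fraction of splits not shared. Build the strict consensus, which retains only clades common to all three. Accept a surviving clade if it contains only sea squirt sequences, spanning several species and sites. Call clades that collapse unresolved.

Finally, remove other copy types from the short reads and assign the rest with a naive Bayesian classifier at 80% confidence. Expect many, and in some hosts most, to stay outside the sea squirt clade. They may be other lineages or too uninformative. For each host, report 100 × assigned reads ÷ dominant-type *Endozoicomonas* reads, with the unassigned share beside it.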